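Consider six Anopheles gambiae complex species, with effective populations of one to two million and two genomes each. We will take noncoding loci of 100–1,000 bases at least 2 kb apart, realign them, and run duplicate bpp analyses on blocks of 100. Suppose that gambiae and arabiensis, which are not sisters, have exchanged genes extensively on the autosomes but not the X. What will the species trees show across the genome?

The multispecies coalescent in bpp, without migration terms, explains disagreement among gene trees by incomplete lineage sorting alone. Where extensive exchange has made gambiae and arabiensis sequences coalesce recently, the model can accommodate them only by making the species split recent too. Three handling steps could conceivably alter that signal.

Spacing loci 2 kb apart is meant to make them independent, but could leave them sharing genealogies. With an effective population of one to two million and roughly 10⁻⁸ crossovers per base per generation, the population recombination parameter across that gap is about 80 to 160. Strong correlation requires a value near one or below, so even tenfold lower recombination leaves little dependence. Residual linkage would mainly inflate support, and would not create a contrast between the X and the autosomes.

Realignment could introduce false matches, while cutting out loci treats each as free of internal recombination. These species differ by only a few percent, so alignment is mostly unambiguous. Some recombination within loci is likely, but it should affect estimated times and population sizes more than topology.

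Grouping neighbouring loci into blocks also makes each tree a report on one chromosomal region. This matters within inversions such as 2La, where recombination between arrangements is suppressed and an old polymorphism can group samples by arrangement. Such blocks may have distinctive trees, but they are local exceptions.

Most autosomal blocks should therefore place arabiensis with gambiae, or with the gambiae and coluzzii pair if both are sampled, often with high support and a misleadingly shallow split. X-linked blocks should mostly recover the true branching order, with arabiensis apart from gambiae, although very short internal branches may vary among blocks. Duplicate runs should agree in both regions. The genome-wide majority tree will reflect introgression, and the X will be the better guide to species history.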